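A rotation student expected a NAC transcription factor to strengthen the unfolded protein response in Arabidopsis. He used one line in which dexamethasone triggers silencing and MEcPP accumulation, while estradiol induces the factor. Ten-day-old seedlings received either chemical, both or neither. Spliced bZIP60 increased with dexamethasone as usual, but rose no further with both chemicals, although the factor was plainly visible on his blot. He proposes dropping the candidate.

First give the parental silencing line both chemicals. Even without the inducible factor, estradiol can depress spliced bZIP60 while silencing and MEcPP hold steady, so his flat result could conceal an enhancement. The evidence is sparse, and the parent provides the check.

In one run, omit the unstressed seedlings and give both lines dexamethasone with either estradiol or solvent. Score samples as Ct(reference) − Ct(spliced bZIP60). Subtract the parent's mean shift with estradiol from the NAC line's shift, and test that interaction by two-way ANOVA. A reliably positive difference would justify keeping the candidate.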